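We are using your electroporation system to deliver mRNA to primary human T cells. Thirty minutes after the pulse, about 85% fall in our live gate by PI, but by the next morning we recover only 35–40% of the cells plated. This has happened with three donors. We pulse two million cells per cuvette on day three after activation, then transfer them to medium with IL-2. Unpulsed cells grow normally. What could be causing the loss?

My best bet is delayed death from a pulse that is too harsh. PI at 30 minutes only shows that the membrane has closed, and resealed cells can still undergo apoptosis overnight. Cells destroyed outright also disappear into the debris, so 85% can overstate survival. Try lowering the voltage by 10% and 20%, or use a shorter pulse or gentler program.

Next comes handling, because freshly pulsed cells are fragile. Keep their time in electroporation buffer under about 15 minutes, and remove any activation beads beforehand. Add warm medium straight after the pulse, rest them for ten minutes at 37 °C, and transfer gently, rinsing the cuvette. Plate at about one million per mL with IL-2 and no antibiotics, and avoid spinning them for several hours.

The third candidate is the mRNA, through innate sensing or a toxic product. Use capped, N1-methylpseudouridine RNA depleted of double-stranded contaminants, and titrate from about 1 to 5 µg per million cells. If it encodes a CAR or TCR, check whether the T cells carry its target and could be killing each other.

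One donor is enough to separate these. Compare untouched cells, buffer and cuvette handling without a pulse, a pulse without RNA, a pulse with modified GFP mRNA, and a pulse with yours. Take absolute counts at 30 minutes, four hours and the next morning, adding annexin V at the later two. A low first count means immediate lysis or transfer loss. Loss without a pulse implicates buffer or handling, while loss after the empty pulse implicates the settings. If only RNA samples suffer, suspect dose or sensing, and if only yours does, suspect that preparation or its protein.

Choose conditions by live, expressing cells recovered per cell put in. If gentler settings cost too much expression, try day two after activation, or scale up and allow 48 hours of recovery if expression lasts long enough.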